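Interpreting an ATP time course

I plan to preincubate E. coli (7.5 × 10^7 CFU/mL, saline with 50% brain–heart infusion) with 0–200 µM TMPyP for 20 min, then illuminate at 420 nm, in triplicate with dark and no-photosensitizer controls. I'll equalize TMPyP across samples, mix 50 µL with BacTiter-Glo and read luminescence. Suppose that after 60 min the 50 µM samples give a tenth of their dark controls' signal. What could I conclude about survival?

Your comparison depends on equal ATP giving equal light, so I would start with what else is in the well. TMPyP absorbs some luciferase emission, but you have equalized it, and the broth's colour, the saline and the plate are common to both samples. Bleaching would, if anything, brighten the treated wells. Just top up immediately before reading, in dim light, so that the added porphyrin does not start treating your controls.

TMPyP is also a cation that binds the bacterial envelope, so it could conceivably alter lysis by the reagent. To explain your result, though, it would have to block about 90% of ATP extraction only after illumination, since the dark controls had the same exposure. That is implausible with a strong lytic reagent, and photodamage should make cells easier to open. ATP that has already leaked is still counted until it is degraded, which would tend to hide damage.

The broth has a second effect, which is that it feeds the cells. Your dark controls could grow roughly two- to fourfold during the hour if kept warm, and less at room temperature. Growth arrest could therefore contribute to the gap, but is unlikely to produce all of it. A reading taken as illumination starts will show how much is actual ATP loss.

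Provided the illuminated samples without TMPyP stay near their dark counterparts, you could conclude that photodynamic treatment left about a tenth as much ATP as in the control, most likely reflecting substantial killing or severe injury. I would report it as a roughly 90% reduction in ATP relative to time-matched dark controls. It is not a precise 10% survival figure, because injured cells can recover and cells unable to divide can retain ATP. Plate the same samples if you want to quote a log kill.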